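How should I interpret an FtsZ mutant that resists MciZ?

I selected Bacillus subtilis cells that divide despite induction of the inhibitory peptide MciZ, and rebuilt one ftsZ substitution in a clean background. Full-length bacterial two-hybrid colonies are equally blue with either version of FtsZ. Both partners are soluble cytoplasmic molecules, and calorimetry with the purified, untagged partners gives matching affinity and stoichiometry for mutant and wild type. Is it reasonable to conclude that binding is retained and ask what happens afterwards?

Most people would accept that binding is retained and test whether the mutant assembles better in the inhibitor's presence. That is the right course here.

Unchanged colour deserves suspicion when a membrane-anchored inhibitor is recruited through a transmembrane helix and the resistance substitutions lie in that helix. The full-length pair can then give a signal even though recruitment has failed in native cells. That situation calls for imaging and for retesting with only the segment that localizes. Your partners are soluble, with no membrane helix to isolate, and you have measured their affinity directly. Your conclusion does not depend on colony colour.

Proceed as follows.

1. Blot for FtsZ and check inhibitor production in both strains under the selection conditions. More target or less inhibitor could explain resistance with no change in binding.

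2. Grow both strains over a range of inducer concentrations. This shows whether resistance is complete or can be overcome with more peptide.

3. Measure cell length without induction, using matched exponential cultures and biological replicates. Short cells at a normal growth rate would suggest that division is more active to begin with.

4. Compare assembly of the purified proteins with GTP by light scattering or sedimentation. Vary the FtsZ concentration to estimate how much is needed for assembly, and measure GTP hydrolysis, since slower turnover can stabilize filaments.

5. Repeat the assembly assay with increasing MciZ, holding FtsZ concentration and buffer constant.

If the mutant assembles more readily even without peptide, enhanced assembly or filament stability is a good working explanation. If it behaves normally alone but keeps assembling at peptide levels that inhibit wild type, the results favour tolerance of bound inhibitor. Reserve the word hyperactive until you have evidence beyond resistance itself.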